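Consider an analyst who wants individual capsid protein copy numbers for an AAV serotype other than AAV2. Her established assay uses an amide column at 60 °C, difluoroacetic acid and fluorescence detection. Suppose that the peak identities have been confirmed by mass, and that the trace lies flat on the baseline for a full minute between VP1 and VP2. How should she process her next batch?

A fluorescence peak's area belongs to one protein only to the extent that the protein elutes alone. The detector cannot tell whose light it is collecting, so wherever two bands overlap, an integration boundary can give one protein's signal to the other.

AAV2 shows how much this can matter. On an amide column with difluoroacetic acid at 60 °C, its VP1 is partly counted as VP2, and their apparent ratio is reduced by about half. Lowering the temperature to 25 °C all but removes that overlap.

In the present example, however, a minute of empty baseline lies between two identified peaks. VP1 has finished eluting before VP2 begins, and a boundary placed anywhere in the gap yields the same areas. There is no shared signal for cooling to sort out.

The ordinary calculation therefore applies. She sums all the capsid protein areas, including any minor forms, and multiplies each protein's fraction by 60. She should keep her established 60 °C assay and report the results as apparent copy numbers unless she has calibrated the response.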